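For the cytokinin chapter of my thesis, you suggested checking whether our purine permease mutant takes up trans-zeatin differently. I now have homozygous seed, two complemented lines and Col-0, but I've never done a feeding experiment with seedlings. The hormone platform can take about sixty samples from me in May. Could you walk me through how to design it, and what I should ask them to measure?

I'd run a short time course with deuterated trans-zeatin, which distinguishes uptake from endogenous hormone.

1. Grow seedlings for ten days, then equilibrate overnight in liquid half-strength MS with MES, pH 5.7.
2. Feed 100 nM label for 2, 5 and 15 minutes. Four genotypes with four independent pools make 48 samples.
3. Add two ice-cold dips per genotype for surface binding and one unfed pool each, making 60.
4. Wash three times in ice-cold medium within a minute, blot, weigh and snap-freeze. Rehearse first, using cell strainers and staggered starts.
5. Request labelled and unlabelled trans-zeatin, its riboside, nucleotides, and N- and O-glucosides. Compare summed label per gram, since metabolism is rapid.

Ask beforehand how much tissue they need (usually 20 to 50 mg), and ensure your label differs from their internal standards.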